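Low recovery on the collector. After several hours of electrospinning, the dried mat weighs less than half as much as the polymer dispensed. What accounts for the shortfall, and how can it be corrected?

Most of the missing polymer has probably landed elsewhere in the chamber. First confirm that you're comparing against polymer mass rather than solution mass, then switch off, discharge and inspect with a flashlight.

Webs on walls or fittings mean stray fibers. Check the collector's ground connection, remove nearby metal, shorten the gap by a few centimeters and use a larger collector. If losses begin late, the mat is accumulating charge, so change the foil hourly or bias the collector a few kilovolts opposite to the needle.

Drips or crust at the needle mean that solution is escaping the jet. Reduce the flow by a third and check for leaks.

If everything is clean, suspect peeling losses or pump underdelivery. Weigh the foil and syringe before and after a 30 minute run to distinguish them.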